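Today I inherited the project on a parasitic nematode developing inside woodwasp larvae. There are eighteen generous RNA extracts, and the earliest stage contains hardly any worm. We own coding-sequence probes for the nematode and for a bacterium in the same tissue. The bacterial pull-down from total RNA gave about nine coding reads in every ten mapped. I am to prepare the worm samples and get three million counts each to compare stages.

Reusing the existing libraries appeals to me, but the bacterial result cannot tell me whether worm rRNA will wash away. I should assume that only a fifth to three tenths of worm reads would count, with much of the remainder being multimapping rRNA. My earliest stage would fare worst. Selecting poly(A) RNA beforehand should give nearer half.

I have material to spare and want tailed messages, so I will make separate poly(A) libraries for worm capture. The bacterium stays with total RNA.

Depth is my count goal divided by the product of the worm-mapped and coding fractions. Provisionally, total RNA needs 3 million / (0.2 × 0.2), or 75 million reads. Selected RNA needs 3 million / (0.5 × 0.45), or about 13 million. Duplicates will raise both.

Those inputs rest on thin evidence, and not every lab sees this gap. I will test the earliest sample, mapping jointly to wasp, worm, and bacterium with multimappers retained, then inspect rRNA and revise the budget. Afterward I will subsample to see whether gene detection plateaus.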